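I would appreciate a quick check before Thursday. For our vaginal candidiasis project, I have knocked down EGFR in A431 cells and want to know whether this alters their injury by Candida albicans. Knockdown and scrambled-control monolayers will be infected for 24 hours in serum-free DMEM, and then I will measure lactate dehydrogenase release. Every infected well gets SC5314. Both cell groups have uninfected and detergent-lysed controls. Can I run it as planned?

Yes, keep your DMEM. It becomes a problem with clinical vaginal isolates, most of which form few hyphae in it without serum and can look harmless unless tested in RPMI-1640. You are using only SC5314, the reference strain, which filaments and damages cells in DMEM.

Confirm the knockdown, start with equally confluent monolayers, and look for hyphae before collecting supernatants. For each cell group, calculate 100 × (infected − uninfected)/(lysed − uninfected) from its own controls. Then compare the groups over independent experiments, reporting the conclusion as applying to that strain.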